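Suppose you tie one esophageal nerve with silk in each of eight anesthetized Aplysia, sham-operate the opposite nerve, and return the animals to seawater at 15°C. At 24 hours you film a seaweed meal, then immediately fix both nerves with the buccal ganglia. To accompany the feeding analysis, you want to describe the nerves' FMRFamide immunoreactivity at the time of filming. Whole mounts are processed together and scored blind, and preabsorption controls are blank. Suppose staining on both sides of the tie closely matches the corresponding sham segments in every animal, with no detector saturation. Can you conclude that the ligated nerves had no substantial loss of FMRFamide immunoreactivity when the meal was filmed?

Your claim concerns immunoreactivity at the time of the meal, so the first issue is whether the fixed tissue represents that moment. You fixed immediately afterward, leaving little opportunity for a depleted nerve to refill by synthesis and axonal transport at 15°C. Loss that might develop over subsequent days has no bearing on this description.

A real difference could be hidden by the measurement, but joint processing, blind scoring and unsaturated detection address the main ways that would happen. Blank preabsorption controls argue against nonspecific background masking a loss. They do not exclude recognition of related RFamide peptides, but your term “immunoreactivity” already allows for that. Whole mounts can have limited antibody penetration, yet you are comparing corresponding segments, and there is no particular reason for depletion to spare all the accessible fibres. Eight animals cannot exclude a subtle change, although close agreement in every pair is hard to reconcile with a substantial one.

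You might have expected peptide to accumulate beside the tie, and its absence could raise a question about how completely transport was blocked. That would matter if you claimed a successful transport block, or inferred normal conduction or peptide release. Your description requires none of these. Retained staining is also biologically reasonable, since Aplysia axons can survive separation from their cell bodies for much longer than a day.

So yes, there is little risk that you missed a substantial loss in the segments examined. You can report that, relative to the sham nerves, FMRFamide immunoreactivity was preserved on both sides of the ligature when the meal was filmed.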